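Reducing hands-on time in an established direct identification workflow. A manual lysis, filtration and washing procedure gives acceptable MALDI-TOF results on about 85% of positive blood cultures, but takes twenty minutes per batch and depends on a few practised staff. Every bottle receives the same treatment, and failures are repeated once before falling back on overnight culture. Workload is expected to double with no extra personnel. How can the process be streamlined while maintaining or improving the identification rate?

The biggest saving is likely to come from routing bottles by Gram stain and dropping the routine repeat. An identical second attempt often fails for the same reason, whereas a short subculture takes almost no extra handling.

Inoculate a prewarmed blood or chocolate plate heavily from every positive bottle and read the film of growth by MALDI at four to six hours. This can become the default for staphylococcus-like cocci where a few hours won't alter treatment, and the rescue for direct failures. Reserve immediate processing for Gram-negative rods and urgent cases. Send yeasts straight to tube extraction, and mixed films to culture or a molecular panel.

For the direct work, trial a simple spin method that anyone can learn. Mix 1 mL broth with 200 µL of 5% saponin for five minutes, spin at 13,000 g for two, wash once, and spot in duplicate with formic acid. Pre-aliquoted tubes and fixed batch times save further effort. A commercial kit such as Sepsityper costs more but simplifies training, while a vacuum manifold is the better investment if you keep filtration.

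Before changing anything, sort recent failures by organism and check how many the repeat rescued. If your buffer is alkaline Brij/CAPS, look for meningococcus and Cutibacterium acnes, which it may lyse before filtration. This varies between labs, so check with seeded bottles before routing them to PCR and several days of anaerobic subculture respectively. Then compare both workflows on about 100 bottles using your less practised staff, recording hands-on minutes, same-shift identifications and wrong calls. Keep overnight culture as the final fallback.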